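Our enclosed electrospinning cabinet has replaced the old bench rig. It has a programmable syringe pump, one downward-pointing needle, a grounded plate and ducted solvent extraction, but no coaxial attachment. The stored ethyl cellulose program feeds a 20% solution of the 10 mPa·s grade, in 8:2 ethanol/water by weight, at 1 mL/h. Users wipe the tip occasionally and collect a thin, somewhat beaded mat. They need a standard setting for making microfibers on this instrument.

1. Confirm that the extraction can handle substantial ethanol vapor and that the pump can sustain 150 mL/h. Back pressure may stall it above that rate.
2. Fit a 22 G needle and set 15 kV across 20 cm, near 25 °C and 40% humidity. No sheath liquid is needed, probably because fast feeding outruns tip drying.
3. Run 1, 10, 30, 60, 100 and 150 mL/h, completing the whole series. Spinning worsens near 10 mL/h and steadies at 100–150 mL/h, so stopping at the first instability can cost about a hundredfold in output.
4. Keep running when the cone withdraws into the needle. This is normal for the steady, fast jet.
5. Collect for ten minutes per rate, vacuum-dry, weigh and examine by electron microscopy. Expect the fast settings to give porous, bead-free microfibers that are more uniform than those from the stored program.
6. Save the fastest rate that repeatedly gives steady jetting and separate, bead-free fibers. Repeats matter because this window rests on one formulation and apparatus. Avoid it if you need nanofibers or solid fibers.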